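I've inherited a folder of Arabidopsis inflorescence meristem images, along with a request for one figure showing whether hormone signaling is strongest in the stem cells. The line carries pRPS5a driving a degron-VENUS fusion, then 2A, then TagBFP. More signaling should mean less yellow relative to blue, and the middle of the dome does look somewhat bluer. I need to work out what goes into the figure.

What would I see if nothing were being degraded? The middle would still look bluer, because this cassette's VENUS/TagBFP ratio sags centrally even with the degron removed. I could easily credit stem cells with too much signaling.

So I need a matching nondegradable line, imaged at identical settings. I'll normalize each control to its peripheral median and show the averaged map alongside the sensor. Then I'll divide the sensor's mean center/periphery ratio by the control's, bootstrapping plants to see whether it is clearly under one. Until then, my caption can only describe the dip.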